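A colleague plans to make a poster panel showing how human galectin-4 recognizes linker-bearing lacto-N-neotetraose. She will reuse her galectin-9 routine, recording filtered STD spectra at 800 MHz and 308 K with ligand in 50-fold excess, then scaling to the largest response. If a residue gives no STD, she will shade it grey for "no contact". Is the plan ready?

STD comes from subtracting two spectra, so a peak broadened into the noise yields nothing, whatever its contacts. Galectin-4 does this to the ligand's internal galactose, although galectin-9 does not. Her grey shading would therefore be unjustified.

She should first overlay proton spectra with and without galectin-4, filter off, at her STD ratio and in otherwise identical conditions. Given marked selective broadening, a workable panel drops all percentages and shows broadened protons as probably involved, with clear STD marked separately. Approve the plan once that comparison is added.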